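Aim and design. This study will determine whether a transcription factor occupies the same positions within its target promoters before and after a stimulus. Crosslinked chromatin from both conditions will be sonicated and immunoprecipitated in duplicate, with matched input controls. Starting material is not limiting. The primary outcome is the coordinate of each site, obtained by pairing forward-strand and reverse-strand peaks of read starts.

On-bead tagmentation is the customary quick preparation, but it mixes the strands' 5′ ends across each site and can enrich longer fragments, which undermines peak pairing. We will instead preserve the sonication breakpoints, which flank the crosslink. Chromatin will be sheared short, and eluted DNA will be decrosslinked, purified, end-repaired, A-tailed, ligated to adapters and amplified. Coordinates will be calculated as (forward mode + reverse mode)/2. Because supporting evidence covers few factors, a pilot must first show forward ends concentrated left of isolated motifs and reverse ends concentrated right.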